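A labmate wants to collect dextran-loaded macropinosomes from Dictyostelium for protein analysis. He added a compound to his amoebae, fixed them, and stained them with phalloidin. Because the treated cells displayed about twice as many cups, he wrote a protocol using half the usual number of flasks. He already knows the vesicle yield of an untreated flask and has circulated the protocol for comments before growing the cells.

A cup count reflects how long cups persist as well as how often they form, and it does not reveal how many close. His compound might double uptake, or it might merely stall cups, leaving him with half the material or less. Gadolinium in intact Hydra likewise enriches cups without detectably adding filled vesicles, although amoebae may respond differently.

He should set the flask number to the required vesicle yield divided by the untreated yield per flask. He can lower it only if parallel dextran pulses, washed and repeated in independent cultures, show more filled vesicles with treatment.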